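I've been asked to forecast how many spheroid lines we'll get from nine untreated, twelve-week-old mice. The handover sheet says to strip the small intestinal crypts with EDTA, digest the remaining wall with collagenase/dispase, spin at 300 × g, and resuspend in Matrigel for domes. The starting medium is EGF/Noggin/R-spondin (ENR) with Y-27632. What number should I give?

Tracing the cells through the sheet, I see that they pass from tissue to tube to matrix without ever lying on anything. Being present in a culture doesn't guarantee that a cell will divide. Dormant ones may need a cue, and flattening onto a surface might supply it by imitating a wound, although that explanation is unproven.

For this wall digest, the practical result is known: domes give spheroids from roughly a third of mice, even with Y-27632. So my forecast as written is about three lines, and we'd be tempted to blame the other six animals.

I'd rather change the seeding, because letting these cells attach before covering them should give lines from most or all nine. I'll set 150–200 µL Matrigel per well of a 24-well plate and spread the washed cells on top in 250 µL liquid ENR. After an hour at 37°C, I'll gently remove the medium and add 100–150 µL gel. Once it sets, they get ENR with 10 µM Y-27632 for 48 hours, then basal medium, and I'll look for clear cysts around day six.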